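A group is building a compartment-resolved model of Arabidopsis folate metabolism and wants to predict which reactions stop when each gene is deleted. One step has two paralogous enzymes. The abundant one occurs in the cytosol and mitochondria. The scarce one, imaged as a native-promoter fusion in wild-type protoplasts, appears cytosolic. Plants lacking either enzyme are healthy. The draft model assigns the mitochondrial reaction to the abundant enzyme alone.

Start with how a location enters the model. A compartment is recorded when its fluorescence S exceeds a background threshold T. A blank compartment therefore establishes only that S ≤ T under those conditions.

Next, S depends on both promoter and genotype. For a scarce protein, it can remain below threshold while an abundant, redundant paralog is present. Extra illumination also raises background and need not help. Yet the deletion prediction concerns cells without that paralog, which nobody has imaged.

It follows that the decisive comparison holds the promoter fixed and varies genotype. Transfect the native-promoter fusion into verified paralog-knockout and wild-type protoplasts together. Stain mitochondria, obtain T from dye-only cells of each genotype, and score single sections at equal settings. Then vary abundance separately with a strong-promoter fusion in wild type.

If both changes reveal mitochondrial signal, provisionally let either enzyme supply that reaction. Strong-promoter signal alone may be mistargeting. These images establish neither wild-type amounts nor a mechanism, and evidence for the effect is narrow, so check the assignment by compartment-specific complementation.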